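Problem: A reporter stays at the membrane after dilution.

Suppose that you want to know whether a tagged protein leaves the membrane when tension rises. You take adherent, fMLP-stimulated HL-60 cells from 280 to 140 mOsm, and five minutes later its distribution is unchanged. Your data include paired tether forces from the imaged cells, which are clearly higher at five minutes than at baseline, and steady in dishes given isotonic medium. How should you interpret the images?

Interpretation: The reporter does not detectably move in response to this treatment, even though tension has risen.

A negative result at 140 mOsm is ambiguous when the tension increase has only been assumed. Stimulated, adherent HL-60 cells can stay polarized at that dose with no detectable gain in tether force, yet lose polarity and gain force at 70 mOsm. Laboratories differ on this, which is why a dose is normally checked by pulling tethers. Your paired readings already settle the matter for these cells, at this dose and at the time of imaging.

Action: Keep the dilution and analyse the images as usual. Subtract background, calculate each cell's membrane-to-cytoplasm intensity ratio before and after treatment, and compare the change with that in the isotonic dishes. Express the relative apparent tension as (force after/force before)², assuming constant bending rigidity. Present the two measurements together, and report that the protein showed no detectable redistribution at five minutes under a shock that raised tension by the measured amount.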